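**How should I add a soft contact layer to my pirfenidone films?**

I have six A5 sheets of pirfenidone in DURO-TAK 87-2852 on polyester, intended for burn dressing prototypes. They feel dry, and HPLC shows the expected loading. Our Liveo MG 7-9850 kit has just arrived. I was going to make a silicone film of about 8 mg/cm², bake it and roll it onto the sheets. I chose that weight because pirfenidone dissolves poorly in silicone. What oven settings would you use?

Use 80 °C for 20 minutes or 100 °C for 10, but **spread the wet silicone on your drug sheets first and bake them together**. A prebaked film adheres poorly to this acrylic, so the dressing can lift away and leave its contact layer behind. Presumably the gel needs to meet the acrylic while it can still flow.

I would also roughly double your coat weight. Even 10 mg/cm² is marginal for staying attached. Expect little change in pirfenidone release between 10 and 20 mg/cm², despite the solubility.

Here is the order of work.

1. Measure residual solvent, because feeling dry is not enough. You need an even film below 1% for a dependable cure. An hour at 80 °C is a reasonable first attempt.
2. Let one sheet cool, then tape it flat to paper with the polyester underneath.
3. Spin-mix equal amounts of A and B, or stir them and pull off the bubbles under vacuum. You now have around 30 minutes at 25 °C.
4. Coat at 15–20 mg/cm² with a blade that clears both edges. Gaps of 400–600 µm correspond very roughly to 10–20 mg/cm², depending on the coater and underlying layers, so start at the upper end.
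5. Bake as above.
6. Weigh punches with and without silicone. The difference divided by punch area tells you whether to change the gap.
7. Only now roll on the liner and cut. Ordinary low-density polyethylene will do, so you can skip fluorosilicone.
8. Press a piece down and pull it off. If it leaves gel, revisit dryness, thickness and baking before using the other five sheets.

Repeat your HPLC assay afterward. The evidence on thickness and release is sparse, so run release curves at two coat weights yourself. Before these touch a patient's burn, they will need safety testing and validated sterilization.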